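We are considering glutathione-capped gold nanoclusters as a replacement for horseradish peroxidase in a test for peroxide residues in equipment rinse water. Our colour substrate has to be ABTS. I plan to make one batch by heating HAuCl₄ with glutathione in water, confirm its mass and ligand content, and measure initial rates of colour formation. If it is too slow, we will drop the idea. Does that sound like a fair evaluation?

A verdict from that single batch could reject the material when only the recipe is at fault. With tetramethylbenzidine as substrate, these clusters are about 30 times more active when grown at pH 10 than at the unadjusted pH of around 2, despite similar mass and ligand content. That benefit can't be assumed for ABTS, but it justifies a day or two of checking.

1. Set up three small syntheses. Leave one alone, and use NaOH to take the others to about pH 6 and pH 10 before heating.
2. Hold all three at 70 °C and 500 rpm for 24 hours, then purify them identically.
3. Measure the gold in each and dilute to a common concentration.
4. Record initial ABTS rates in one acidic buffer, with identical substrate and peroxide levels, and subtract a catalyst-free blank.

Adopt an adjusted recipe if it is several times faster, and otherwise retain the original. Decide whether to replace the enzyme only after trying the chosen batch at your rinse-water peroxide levels.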